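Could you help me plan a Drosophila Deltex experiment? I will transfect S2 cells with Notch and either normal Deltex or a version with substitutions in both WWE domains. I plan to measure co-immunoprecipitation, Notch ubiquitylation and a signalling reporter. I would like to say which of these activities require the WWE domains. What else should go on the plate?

Include Deltex with only its WWE domains removed, because failed substitutions cannot establish a requirement. Overexpressed human DTX2 in HEK293T cells monoubiquitylates a tankyrase fragment without these domains, although its WWE point mutant does not induce that modification. Whether fly Deltex behaves similarly needs testing.

Run all three constructs and empty vector at several doses, comparing each readout above background at matched soluble protein. If the deletion fails, verify folding before claiming requirement. Normal Deltex might use the domains even if it succeeds. Wherever it works at matched levels, report the remainder as sufficient for that readout.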